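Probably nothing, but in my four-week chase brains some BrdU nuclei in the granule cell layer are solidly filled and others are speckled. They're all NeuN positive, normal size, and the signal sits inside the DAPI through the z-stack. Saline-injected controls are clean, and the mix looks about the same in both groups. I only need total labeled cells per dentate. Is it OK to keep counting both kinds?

Yes, keep counting both. Solid and speckled nuclei are both normal after a four-week chase, and your clean controls and the signal sitting within NeuN-positive nuclei support real labeling.

The pattern mostly reflects how much BrdU a cell took up, where it was in S phase, and how often it divided afterward. Late S phase labeling tends to mark clumps of heterochromatin, and further divisions dilute the label into patches. Counting only solid nuclei would underestimate the total and favor cells that stopped dividing soon after the injection.

Write down one inclusion rule, such as signal clearly above background within a DAPI nucleus in at least two consecutive optical planes, and apply it blind to group with the same imaging settings. A few saved examples of the faintest cells you accept will help keep your threshold from drifting between sessions. There is no need to score the two patterns separately or to recount what you have done consistently.

For the total, count a regularly spaced series through the whole dentate, such as every sixth section from a random start, and multiply by the interval. Leave out nuclei in the top focal plane so that cut cells are not counted twice. In the methods, simply say that both uniformly and partially labeled nuclei were included.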